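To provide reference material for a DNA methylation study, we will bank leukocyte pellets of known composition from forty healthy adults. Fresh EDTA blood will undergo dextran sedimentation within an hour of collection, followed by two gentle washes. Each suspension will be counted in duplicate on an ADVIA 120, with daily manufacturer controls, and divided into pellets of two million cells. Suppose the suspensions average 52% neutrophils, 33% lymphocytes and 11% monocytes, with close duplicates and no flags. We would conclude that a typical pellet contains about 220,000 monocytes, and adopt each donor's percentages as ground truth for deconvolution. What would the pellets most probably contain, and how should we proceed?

The arithmetic is right, but 11% monocytes is high as an average for forty healthy adults, in whom I would expect roughly 5 to 8%. Could the preparation have enriched them? Dextran mainly removes red cells, and washing tends to lose adherent monocytes. Selective neutrophil loss is possible, but raising monocytes from 6 to 11% that way would require losing nearly half of all leukocytes, and lymphocytes should rise in proportion. At 33%, they have hardly moved. Storage deterioration is unlikely with processing inside an hour.

That makes me question the identification. The ADVIA 120 differential was designed for whole blood and separates these cells largely by size and peroxidase staining, with monocytes lying between unstained lymphocytes and strongly stained neutrophils. Your cells will have been exposed to dextran, centrifuged and removed from plasma. If this alters neutrophil staining or scatter, some could enter the monocyte region. Slightly low neutrophils, high monocytes and ordinary lymphocytes fit that explanation well.

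Close duplicates would show only that the classification is repeatable. Manufacturer controls do not test washed suspensions, and cells falling inside the wrong region need not trigger a flag. The total count is less vulnerable because it does not depend on distinguishing these types.

I therefore think the pellets would most probably contain about two million leukocytes, with nearer 100,000 to 160,000 monocytes and correspondingly more neutrophils than reported. That range is an expectation from normal blood, and I am more confident of the direction than of the size or mechanism. Misclassified neutrophils would still carry neutrophil methylation, so an accurate deconvolution would appear to underestimate monocytes.

Bank the pellets, but take each donor's reference composition from flow cytometry on the final suspension, using CD45, CD14 and a granulocyte marker such as CD66b. In the first few donors, also run the ADVIA on the original whole blood, so you can see whether the apparent excess arises during processing before any cells are frozen.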